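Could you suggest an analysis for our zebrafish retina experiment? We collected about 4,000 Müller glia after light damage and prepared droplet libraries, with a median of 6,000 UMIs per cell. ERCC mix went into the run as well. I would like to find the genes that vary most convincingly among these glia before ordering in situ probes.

Most people would first fit a noise curve to the ERCCs. However, spike-ins can scatter much more than endogenous transcripts, making that threshold too strict.

Discard them and calculate the Poisson expectation directly. With N as each cell's zebrafish total, k its gene count and n the cell number, find M = Σk/ΣN. Score genes by ΣN(k/N − M)²/[(n − 1)M]. Counting noise gives about one, so choose probes for genes scoring well above Poisson(NM) simulations.

Experience differs between labs, so make sure your low-abundance genes centre near one.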